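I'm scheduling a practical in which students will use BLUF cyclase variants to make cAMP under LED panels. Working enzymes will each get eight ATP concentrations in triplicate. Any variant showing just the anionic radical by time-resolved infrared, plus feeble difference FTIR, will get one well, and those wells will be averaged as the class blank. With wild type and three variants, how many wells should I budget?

Your count depends on sorting the samples in advance, using tests that ask a different question from the exercise. A brief stimulus can produce almost nothing where a prolonged one builds a substantial response, provided the response fades slowly. Likewise, a small on-off difference can conceal a high baseline.

The panels give each cyclase many chances to enter its long-lived signaling state, and FTIR subtraction would hide any that sits there in darkness. Probably through these effects, a variant that looks stalled by both methods can be about as catalytically efficient as wild type. Averaging it into the blank would lower every corrected rate in the class, and single wells would make the cause hard to trace.

Budget for all four proteins as though they work. Eight ATP concentrations in triplicate, both continuously lit and dark, come to 192 wells. Matching enzyme-free blanks add 48, making 240. Have students fit kcat and KM and compare absolute dark rates. Reserve some spectrophotometer time as well, since a modest flavin red shift during sustained illumination can flag an unexpectedly active variant. Cut a variant's allocation in later classes only once its measured turnover justifies it.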